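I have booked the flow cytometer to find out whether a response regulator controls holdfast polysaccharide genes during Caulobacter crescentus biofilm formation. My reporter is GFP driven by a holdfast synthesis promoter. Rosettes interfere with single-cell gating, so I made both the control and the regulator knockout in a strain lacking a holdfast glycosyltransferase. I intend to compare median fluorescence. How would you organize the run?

Run four strains, adding a control and a regulator knockout that both make holdfast. Disabling synthesis can change the promoter's response to a regulator, whichever instrument reads it, so your current pair could show an effect that normal biofilms scarcely have. Grow all four together under biofilm conditions and compare the knockout-to-control ratios between backgrounds. If rosettes will not disperse, measure per-cell fluorescence in all four by microscopy, since gating them out could bias the sample. Evidence for such interactions is sparse, but if the pairs disagree, draw your biofilm conclusion from the holdfast producers.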